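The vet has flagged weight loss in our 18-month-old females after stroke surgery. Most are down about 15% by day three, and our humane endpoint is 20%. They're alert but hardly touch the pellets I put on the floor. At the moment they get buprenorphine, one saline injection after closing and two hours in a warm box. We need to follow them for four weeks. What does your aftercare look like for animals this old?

I'd add wet food, daily fluids and longer warmth for at least the first week. Assuming these are mice, 15% by day three is common after a substantial stroke, but weight often bottoms out around days three to five, so start today. Alert animals that ignore pellets are usually struggling to chew and drink.

- Put fresh mash and recovery gel in shallow floor dishes twice daily. Offer poor eaters liquid diet from a syringe tip three times a day, letting them lap to avoid aspiration. For the next cohort, introduce these foods several days before surgery so they're familiar.
- Give about 0.5 ml of warmed saline subcutaneously twice daily for five to seven days, adjusting to hydration. Old hearts tolerate overload poorly, so taper as drinking returns.
- Keep half the cage on a low heat mat around the clock, or use a cabinet at 28 to 30°C. Stroked mice can stay cold for days, and cold animals feed poorly.
- Review the buprenorphine with your vet, because both opioids and pain suppress appetite. Bupivacaine at the incision may let you shorten the course.
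- House them with familiar cage mates, provide nesting material and check that shams aren't taking the food.

Weigh each morning and check twice daily. The quickest test is to offer mash and watch. An animal that eats eagerly just needed easier food, while one that tries and drops it needs hand feeding and an incisor check. If she shows no interest, look for cold, dehydration, pain or sedation. Call the vet that day for laboured breathing or continued loss despite support.

Keep the 20% endpoint, and withdraw support gradually once weight has risen for two or three days. Apply the same regimen to every group, since warming can affect infarct size. If many still approach the limit, shorten the occlusion or consider a distal model, which old animals tolerate much better.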